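Anyone reprogramming rat fat stromal cells would expect the oligodendrocyte marker O4 to identify successful conversions. From my reading, though, the factor Sox10 alone switches it on in flat cells that haven't fully converted, so O4 flatters incomplete recipes. I take from this that a marker's meaning depends on which other cells can acquire it.

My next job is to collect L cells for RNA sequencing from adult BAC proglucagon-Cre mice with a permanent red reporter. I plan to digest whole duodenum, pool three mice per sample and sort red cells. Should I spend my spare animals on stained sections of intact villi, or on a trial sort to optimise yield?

Colour alone would decide what enters my tube, so anything else able to turn red would be sequenced under the wrong name. Red is my O4. The difference is that my impostors need not be half-converted cells, because a permanent reporter marks any descendant of a cell that once made Cre. Their transcripts could look like new L-cell genes, and a better yield wouldn't expose them.

This driver does label hormone-negative mesenchyme in villus cores after birth, although how is unproven. So I'll choose sections, stained for GLP-1, vimentin and α-smooth muscle actin, and give the lamina propria its own count across many villi. Some real L cells express vimentin, so I'll judge by position, shape and hormone together. Where cores are labelled, I'll separate epithelium from stroma before sorting.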